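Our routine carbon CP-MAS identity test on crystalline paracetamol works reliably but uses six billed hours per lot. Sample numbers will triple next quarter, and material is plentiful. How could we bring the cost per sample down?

I'd cut the scan count and optimise the recycle delay first. Crystalline paracetamol's protons relax slowly, so nearly all six hours are spent waiting, and an hour or less is a realistic target for identity.

1. Check the signal-to-noise ratio in your existing spectra. About 20 on the weakest diagnostic peak is ample, so if you have 60, a ninth of the scans will do, taking 40 minutes.
2. Measure the proton T1 by saturation recovery on a few lots and set the delay near 1.3 times T1, which gives the best sensitivity per hour.
3. Fill the largest rotor that spins fast enough. Twice the signal needs a quarter of the time, and TOSS can suppress troublesome sidebands.
4. Try a proton flip-back pulse, which saves leftover magnetisation and can shorten the delay.
5. Batch the lots to share setup and referencing, using off-peak rates if available.
6. If it's still too slow, try dry ball-milling a portion with 1.6 mol% anhydrous CuCl2 (14.5 mg per gram) at 30 Hz for 30 minutes. Paramagnetic copper may cut T1 to seconds. Paracetamol could react or change form, so check the powder pattern and spectrum, then remeasure T1. Use this for chemical identity only, since milling could erase an unwanted polymorph.

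Compare the short and existing methods on several lots and something that should fail, with change control if the test is regulated.

If NMR isn't mandatory, ATR-IR or Raman is cheaper still and takes minutes, while powder diffraction is a good choice when the polymorph is the main concern. You could then reserve NMR for doubtful lots.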